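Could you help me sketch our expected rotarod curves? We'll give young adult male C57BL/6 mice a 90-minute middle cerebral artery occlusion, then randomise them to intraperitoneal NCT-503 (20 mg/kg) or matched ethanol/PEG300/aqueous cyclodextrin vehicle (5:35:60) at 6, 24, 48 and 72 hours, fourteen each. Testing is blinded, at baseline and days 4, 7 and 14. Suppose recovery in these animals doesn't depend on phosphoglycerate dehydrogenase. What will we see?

Let's follow the dose from the syringe to seconds on the rod. NCT-503 is poorly soluble in water, so some could stay behind as precipitate, but this vehicle is suited to keeping it dissolved. From the peritoneum, some is cleared by the liver, some binds plasma protein, and some reaches the brain and slows serine synthesis. We've supposed that recovery doesn't need that enzyme, so neither losses along the way nor successful inhibition will separate our curves.

Could the injections impair performance directly and look like poor recovery? Ethanol and PEG300 can make mice briefly sluggish, but both groups receive them, and the ethanol is gone within hours. The inhibitor could have effects of its own, but it has a half-life of roughly a few hours, our dose is modest, and the first test after stroke comes about a day after the last injection. We would need lasting toxicity, large enough to show against a substantial stroke deficit. That is unlikely after four doses at 20 mg/kg, especially by days 7 and 14.

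Next we turn mice into a mean latency, and here we leave behind those that die or reach humane endpoints. A 90-minute occlusion will probably cost us a few per group, mostly the worst affected, which flatters the later averages. To open a gap, though, losses would have to differ between groups, and we have no particular reason to expect that.

So we draw two essentially overlapping curves. As a rough sketch, both start at 100% of baseline, drop to 40–60% on day 4, climb to 50–70% on day 7, and reach 70–90% by day 14 through spontaneous recovery and practice. The exact heights depend on infarct size and rod settings, but we expect no consistent difference between NCT-503 and vehicle in either the deficit or the rate of recovery.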